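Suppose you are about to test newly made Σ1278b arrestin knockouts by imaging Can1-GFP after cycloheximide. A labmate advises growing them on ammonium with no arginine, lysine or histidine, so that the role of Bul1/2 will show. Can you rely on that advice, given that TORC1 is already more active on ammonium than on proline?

Yes. In that medium, cycloheximide causes Bul1/2-dependent ubiquitylation and vacuolar delivery of Can1, with no need for Art1. It also still raises Npr1 phosphorylation, the TORC1 readout.

1. Grow wild-type, art1Δ, bul1Δ bul2Δ and triple-knockout cells with 10 mM ammonium sulfate as the nitrogen source. This choice matters most, since the modest evidence on proline suggests that none of these adaptors is required there.
2. Use minimal medium at pH 6.1 and 29 °C, with 2–3% galactose to induce GAL1-driven Can1-GFP. Avoid the E184Q variant, which responds through Art1.
3. Omit the three amino acids. Arginine sets off endocytosis mainly through Art1, and the other two may reveal its recognition site.
4. Give 3% glucose for an hour to end expression, followed by 50 µg/mL cycloheximide for three hours.
5. Image untreated cells alongside, so that you can attribute vacuolar signal to the drug.
6. Record surface retention in the two strains lacking Bul1/2 as a Bul1/2 requirement on ammonium without Can1 substrates, because the finding belongs with its medium.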